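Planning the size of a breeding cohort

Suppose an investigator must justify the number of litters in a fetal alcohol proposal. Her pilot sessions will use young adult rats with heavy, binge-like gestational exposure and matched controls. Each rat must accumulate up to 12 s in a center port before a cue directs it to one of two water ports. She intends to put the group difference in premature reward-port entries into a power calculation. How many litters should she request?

The answer depends first on what is counted. In at least one strain, rats exposed in this way show no clear excess of premature entries, yet at holds beyond 4 s they leave the center port and return roughly a third to a half more often than controls. A calculation based on entries could demand an enormous colony while ignoring a measurable effect.

The pilot should therefore yield two rates per trial: premature entries, and hold breaks, meaning pre-cue exits followed by a return with no reward-port visit. Both are computed without correction trials, under one outlier rule, and over a hold range chosen beforehand.

Littermates are not independent, so each rate is reduced to litter means. If s is their within-group standard deviation and Δ is the difference worth detecting, each group needs about 19s²/Δ² litters for 80% power, with a two-sided 5% error rate shared between two outcomes. She should declare both as main outcomes, budget for a conservative hold-break difference, and state what entry difference that many litters could detect.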